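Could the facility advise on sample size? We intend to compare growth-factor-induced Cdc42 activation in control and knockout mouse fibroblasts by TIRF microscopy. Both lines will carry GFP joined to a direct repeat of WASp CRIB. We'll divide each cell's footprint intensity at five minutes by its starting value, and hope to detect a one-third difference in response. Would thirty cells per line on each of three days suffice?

That depends on your denominator, which is the resting surface signal of a two-headed binder. A second head can make otherwise fleeting contacts last, loading the surface with probe regardless of the activity being measured.

TIRF would count any such probe in your starting value and compress the fold change in both lines. A real knockout effect could then look negligible, and more cells would not remove the bias.

We have grounds to suspect this. Directly repeated WASp CRIB accumulates at the HeLa plasma membrane before stimulation, even when weakly expressed, probably because repetition strengthens lipid binding. Neither that explanation nor the behaviour in your fibroblasts is established.

Book a confocal pilot first. Bring your construct, free fluorescent protein, a single-CRIB fusion, CRIB–GFP–CRIB and dimericTomato–CRIB. The last two lessen prelocalization in HeLa and move more than the single domain, with the dimer moving most. Examine both lines unstimulated and eliminate designs with a conspicuous rim. Then measure the best remaining sensor's response by TIRF, and we'll calculate cell numbers from its size and its variation between cells and days.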